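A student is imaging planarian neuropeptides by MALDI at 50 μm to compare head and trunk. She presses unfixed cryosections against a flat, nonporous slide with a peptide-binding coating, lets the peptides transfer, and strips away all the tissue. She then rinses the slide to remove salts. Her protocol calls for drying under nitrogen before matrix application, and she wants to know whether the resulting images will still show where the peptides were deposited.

Each pixel reports the peptides at one position, so drying distorts the map if it moves them or whatever holds them.

Consider a wetting liquid of surface tension γ in a pore of radius r. Its meniscus pulls along the circumference with a force of about 2πrγ. Dividing by the area, πr², gives a pressure of 2γ/r. For isopropanol, γ is about 0.02 N/m, so a 100 nm radius gives roughly 0.4 MPa. Evaporation rate does not appear in this expression. That is the likely reason rinsed, fragile, unfixed sections can crack under nitrogen and in a desiccator alike. Such sections benefit from going straight from isopropanol into supercritical CO₂ drying, which eliminates the meniscus.

The derivation, however, requires a weak, porous solid for the pressure to act on. Here the tissue was stripped away before the rinse. What remains is peptide bound to a rigid, nonporous surface, with no section left to crack.

She should dry the slide under nitrogen as planned, apply the matrix and acquire her images.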